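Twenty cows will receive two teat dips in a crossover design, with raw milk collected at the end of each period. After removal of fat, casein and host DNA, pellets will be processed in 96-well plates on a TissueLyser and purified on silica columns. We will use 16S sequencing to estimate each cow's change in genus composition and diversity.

Digest every pellet enzymatically before the plates are shaken. Use lysozyme with 100 U mutanolysin for 30 minutes at 37 °C, followed by 10 µL proteinase K (12.5 mg/mL) for 30 minutes at 55 °C. Heat at 70 °C for 10 minutes, beat and purify.

**Rationale.** Mechanical disruption by itself tends to lower staphylococcal and streptococcal shares and Shannon diversity, even when amplification looks normal. Using each cow as her own control does not restore genera that both extractions recover poorly.

**Pilot.** Run a digested whole-cell mock through brief, mild shaking and prolonged, vigorous shaking. Include Staphylococcus, Streptococcus, Corynebacterium and Gram-negatives. Select the programme with the smallest departure from the known composition, even if it is the milder one. Since experience with enzymes differs among laboratories, also extract replicates of pooled milk with and without them. Omit digestion only if genus proportions, generalized UniFrac distances and diversity stay within replicate variation.

**Endpoints.** Calculate within-cow differences in each genus proportion, p, and in exp(−Σ p ln p), allowing for treatment period.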